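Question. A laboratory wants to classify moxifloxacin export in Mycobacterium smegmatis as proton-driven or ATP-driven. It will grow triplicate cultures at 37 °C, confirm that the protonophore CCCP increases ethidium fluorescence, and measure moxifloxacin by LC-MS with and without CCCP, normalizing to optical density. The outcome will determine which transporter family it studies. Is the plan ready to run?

Model answer. The classification rests on one inhibitor whose positive control uses another compound. Since compounds need not respond alike, the control can pass while the real test misses its target. Here, unchanged moxifloxacin could send the laboratory after ATP-driven exporters without any evidence for them.

In the related M. abscessus, CCCP can raise ethidium without raising linezolid, despite genetic support for a pump from a proton-driven family. That finding is narrow and unexplained, so for moxifloxacin it is only a suspicion, but the plan needs revising.

The laboratory should match density and timing between assays and retain both classes after a null. It should then knock down candidates and measure moxifloxacin in live and paraformaldehyde-fixed cells, each against undepleted controls. An increase confined to live cells suggests efflux. Complementation should then reverse the increase with active protein, but not with an equally expressed inactive mutant.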